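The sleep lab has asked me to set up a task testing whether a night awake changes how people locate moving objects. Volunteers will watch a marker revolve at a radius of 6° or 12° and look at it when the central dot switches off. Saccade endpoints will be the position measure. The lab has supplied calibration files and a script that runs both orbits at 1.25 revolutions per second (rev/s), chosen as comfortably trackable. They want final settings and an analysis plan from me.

Being trackable isn't enough here. Attention manages about 2 rev/s, but saccades start landing inside the orbit much sooner, apparently because of how they are programmed. I could mistake an effect on eye movements for an effect on perception, so my speed limit has to come from gain, the ratio of amplitude to radius.

First, I need linear speeds. With v = 2πRf, the script gives about 47 and 94°/s. Using gain ≈ 0.39 + 0.56 exp(−0.010v), I expect saccades roughly a quarter short on the inner orbit and two fifths short on the outer one.

Second, I must judge what is tolerable, since the decline is smooth. I'll accept g = 0.85, making v_max = −100 ln[(g − 0.39)/0.56] about 20°/s.

Third, f_max = v_max/(2πR) gives about 0.53 rev/s at 6° and 0.26 at 12°. The lab wants one rate, so I'll propose 0.25. This is the change that matters most.

Fourth, I'll pilot stationary markers and speeds bracketing both ceilings, because the constants are tentative and linear-speed scaling isn't firmly established. The marker will vanish at saccade onset to limit adaptation. Short saccades stay in, since a window around the orbit would hide them. I'll refit with observer random effects, test whether radius contributes beyond linear speed, and revise the ceilings.

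Fifth, I'll examine everyone's gain and peak velocity. Fitting peak velocity = a√amplitude to their stationary trials will show whether their moving-target saccades are slow for their size.

Sixth, I'll analyse direction apart from amplitude. On the outer orbit at 0.25 rev/s, saccades should point to where the marker was about 80 ms before onset, roughly 7° back around the circle. The standard deviation of direction should be near √[6.5² + (360f × 0.087)²], or 10°.

If the lab needs faster motion, stepping the marker won't cure the undershoot. I would offer a perceptual report with fixation held.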